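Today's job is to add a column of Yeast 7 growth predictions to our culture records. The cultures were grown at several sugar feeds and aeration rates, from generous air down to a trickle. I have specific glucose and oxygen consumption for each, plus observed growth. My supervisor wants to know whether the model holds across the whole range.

Fixing both uptakes will not be enough. I must also set r_1117 to bounds (0, 0) throughout, because this unsupported mitochondrial aspartate transporter allows a loop that exaggerates growth at high glucose-to-oxygen ratios. Then I will maximize growth and plot the errors against that ratio. If only the high end still overshoots, I will hold the worst case at optimal growth, minimize total absolute flux, and trace the surviving loops, closing unsupported reactions one by one. ATP maintenance comes afterward, since changing it cannot remove a faulty route.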